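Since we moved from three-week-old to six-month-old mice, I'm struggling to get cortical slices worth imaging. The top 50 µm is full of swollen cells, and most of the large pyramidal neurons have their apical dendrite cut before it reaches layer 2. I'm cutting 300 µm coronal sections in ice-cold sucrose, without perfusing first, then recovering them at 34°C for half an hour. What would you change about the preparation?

You probably have two problems: older tissue tolerates slicing poorly, and your cutting plane is crossing the apical dendrites. I'd switch to NMDG protective recovery and correct the angle.

1. Perfuse under deep anesthesia with about 25 mL of cold, carbogenated NMDG-HEPES solution (pH 7.3 to 7.4, 300 to 310 mOsm), including ascorbate, pyruvate, 0.5 mM calcium and 10 mM magnesium. Remove the brain within about a minute.

2. Block the brain so the blade runs perpendicular to the pia over your target. Coronal sections only achieve this over part of the cortex, so try tilting by 10 to 15 degrees, or cut parasagittally for dorsal areas near the midline.

3. Stay at 300 µm, use a fresh blade, advance at about 0.05 to 0.1 mm/s, and minimize vertical vibration.

4. Recover in NMDG at 32 to 34°C for 10 to 12 minutes, since this step does much to limit swelling. Then hold in HEPES ACSF at room temperature for an hour. If cells seal poorly, try gradual sodium reintroduction as in Ting and colleagues' 2018 protocol.

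Test a different angle on each hemisphere and check both slice faces. Vessels running unbroken from the pia to deep layers indicate a good plane. Some surface damage is normal, so choose cells 50 to 100 µm deep whose dendrites run level or slightly downward.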